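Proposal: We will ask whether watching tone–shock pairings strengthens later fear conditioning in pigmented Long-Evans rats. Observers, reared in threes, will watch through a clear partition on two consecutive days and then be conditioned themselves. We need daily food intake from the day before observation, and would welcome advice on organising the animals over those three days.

Review: Poor albino eyesight is the usual objection, but these rats are pigmented. My concern is that the sessions are specified while the hours around them are not. Animals bring their recent circumstances into even a uniform test. Rat fat taken after a fast, for instance, ignores a hormone that it otherwise answers in culture, probably because a signalling protein has run low.

Here, measuring intake invites single caging. In C57BL/6J mice, isolation from 24 hours before observation weakens the observers' own fear acquisition, for unknown reasons. In rats this is only a suspicion, but it could hide the benefit you seek.

Keep the trios together before and between sessions, separate them only briefly for procedures, and weigh food per cage. If individual intake is essential, first pilot grouped against single housing, each with controls whose demonstrators hear only tones. A smaller boost in isolated rats would confirm the problem.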